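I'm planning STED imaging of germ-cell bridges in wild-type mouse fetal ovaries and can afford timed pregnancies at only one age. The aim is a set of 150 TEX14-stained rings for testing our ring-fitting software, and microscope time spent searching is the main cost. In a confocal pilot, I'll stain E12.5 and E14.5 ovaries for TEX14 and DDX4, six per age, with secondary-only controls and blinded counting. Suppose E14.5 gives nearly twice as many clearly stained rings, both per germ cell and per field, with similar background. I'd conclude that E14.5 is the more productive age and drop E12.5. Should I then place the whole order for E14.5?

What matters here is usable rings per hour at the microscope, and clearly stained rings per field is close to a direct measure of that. Does it matter why E14.5 shows more? There could be more bridges, or existing bridges could have acquired more TEX14, leaving many younger ones unlabeled. This stain cannot separate those explanations, so a claim about connectivity would need an independent bridge marker. But the aim is 150 TEX14-stained rings for testing software. A bridge without TEX14 is of no use for that, and the pilot counts exactly the objects you will collect.

Could the advantage be a counting artifact? Blinding, secondary-only controls and similar background make that unlikely, and six ovaries per age are reasonable for a nearly twofold difference. It should also carry over to STED, since you will locate the rings at confocal resolution anyway. The older ovary is thicker, but sections or superficial cells should easily supply enough.

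Yes, if the pilot comes out as described, I would place the whole order for E14.5. More stained rings per field means less time searching, whichever explanation is right.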